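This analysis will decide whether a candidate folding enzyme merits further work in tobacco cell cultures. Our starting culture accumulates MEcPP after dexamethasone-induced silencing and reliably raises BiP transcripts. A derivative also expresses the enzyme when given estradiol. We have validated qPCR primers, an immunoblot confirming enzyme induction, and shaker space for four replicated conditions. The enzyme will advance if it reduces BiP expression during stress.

A quick comparison within the derivative could credit the enzyme with its inducer's action. In Arabidopsis, estradiol can suppress this response without any estradiol-inducible transgene, despite unchanged silencing and MEcPP. That evidence is narrow, and tobacco may differ.

We will therefore postpone unstressed conditions and treat both cultures with dexamethasone, adding either estradiol or its solvent. Each flask will be scored as Ct(reference) − Ct(BiP). The enzyme's contribution is the derivative's mean estradiol-minus-solvent change minus the starting culture's corresponding change. Advancement requires a negative culture × estradiol interaction in two-way ANOVA, with a confidence interval excluding zero.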